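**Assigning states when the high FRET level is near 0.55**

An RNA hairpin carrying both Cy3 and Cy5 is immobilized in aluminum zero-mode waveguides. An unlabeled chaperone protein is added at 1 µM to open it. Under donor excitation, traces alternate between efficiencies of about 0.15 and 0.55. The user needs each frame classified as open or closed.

Use an ordinary efficiency cutoff. Such cutoffs become misleading in waveguides when acceptor-labeled protein sticks to the surface and adds red signal without dimming the donor. Here the chaperone carries no dye, so sticking adds no such signal. The modest upper level is consistent with aluminum quenching Cy5.

Correct background and bleed-through, omit blinking or bleaching of either dye, and calculate E = A/(A + D) from the acceptor and donor intensities. Call frames above the midpoint, 0.35, closed and the remainder open.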